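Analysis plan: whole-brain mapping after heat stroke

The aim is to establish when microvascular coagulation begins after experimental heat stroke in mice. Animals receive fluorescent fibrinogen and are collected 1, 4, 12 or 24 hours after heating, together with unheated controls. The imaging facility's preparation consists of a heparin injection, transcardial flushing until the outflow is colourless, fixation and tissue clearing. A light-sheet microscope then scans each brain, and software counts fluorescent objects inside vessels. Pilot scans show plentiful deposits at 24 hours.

Onset should be determined in living, unheparinised mice, with the cleared brains used to map stable deposits. A light-sheet scan covers the whole organ, but it can count only what survives preparation. Drifting or loosely attached coagula probably leave with the blood, making onset look late. Flushed controls give no warning of that loss.

**Labelling.** Heated and control mice at each time point will receive 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours before imaging. Plasma will be marked with intraperitoneal 2% Evans blue at 4 mL/kg.

**Acquisition.** Under anaesthesia, we will thin the skull, stopping often and irrigating so that drilling does not injure the vessels. We will acquire two-photon stacks at four to six sites, plus time series of 15–45 minutes to capture passing events.

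**Scoring.** Aggregates appear bright against dim circulating fibrinogen. Moving coagula and stationary occlusions will be tallied separately. Dark stretches without flow will also be logged because they may hold unlabelled clots.

**Paired check.** Each imaged mouse will then be perfused, and its brain cleared and scanned. Coagula recorded in life with no corresponding excess in the cleared cortex will indicate that the facility's preparation misses that stage.

**Inference.** Sites will be pooled within each mouse, and each readout compared with its own unheated controls. We will state both the earliest time with excess coagula and the earliest time with perfusion-resistant deposits. A positive result at 1 hour will prompt earlier sampling.

**Limits.** Support for this approach is sparse and largely qualitative. Clot turnover or low power could also produce a gap between the two times. The live estimate will apply to superficial cortex only, and times from deeper cleared tissue will be described as times of stable deposition.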